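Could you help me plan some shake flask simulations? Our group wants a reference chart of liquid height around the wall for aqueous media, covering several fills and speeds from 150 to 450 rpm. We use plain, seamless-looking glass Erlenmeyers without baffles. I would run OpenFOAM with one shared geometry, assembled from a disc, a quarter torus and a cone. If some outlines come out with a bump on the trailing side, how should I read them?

Fix the shared geometry first, since every curve will inherit it. Your torus and cone meet at an angle that the glass doesn't have. With 40 mL of water in a 250 mL flask, at 250 rpm on a 25 mm orbit, that angle gives OpenFOAM outlines a spurious shoulder and pulls crest and tail down, about 15 mm at the worst point. Blending the join tangentially eliminates the shoulder and most of the shortfall.

1. Measure the widest inner radius R, corner radius r and wall tilt α from vertical.
2. Extend the torus through 90° + α, and begin the cone at height r(1 + sin α) and radius R − r(1 − cos α).
3. Don't diagnose a bump by appearance, because smooth walls can also give irregular tails at 450 rpm.
4. The penalty at your other settings could be larger or smaller. To learn whether the join matters at one, run both shapes with identical mesh settings and overlay outlines at several wall distances. A drop or shoulder confined to the angular version implicates the join, while agreement clears it there.

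Produce the whole chart with the tangent wall.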